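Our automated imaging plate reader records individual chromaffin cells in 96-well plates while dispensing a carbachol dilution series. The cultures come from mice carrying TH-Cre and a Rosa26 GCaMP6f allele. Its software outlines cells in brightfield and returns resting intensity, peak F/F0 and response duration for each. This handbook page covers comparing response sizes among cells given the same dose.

1. Chart ratios against background-subtracted resting intensity at one exposure, because normalization can fail in barely fluorescent cells, lowering ratios roughly sevenfold.
2. Check their timing. If it is normal, suspect low expression first, since Rosa26 does not prevent patchy TH-Cre labeling.
3. Summarize dim and bright cells separately, because pooling confuses labeling with calcium.
4. Verify with GFP staining and reporter-negative wells, since the proposed cause, autofluorescence in F0, is unproven.
5. Consider Sox10-Cre when breeding again, as it usually labels chromaffin cells more consistently.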